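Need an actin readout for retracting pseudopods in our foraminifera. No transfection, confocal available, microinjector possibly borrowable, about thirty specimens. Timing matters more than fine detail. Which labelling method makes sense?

I'd start with a cell-permeable live probe, which lets you follow retraction without losing specimens to injection. SiR-actin has been used in foraminifera, but SPY650-FastAct is designed for faster-turnover filaments and is my pick for timing. If yours have algal symbionts, choose SPY555-FastAct to reduce chlorophyll overlap.

Use six specimens to compare the recommended dilution, a fivefold lower dose and matched DMSO, after one to two hours in seawater. Film each beforehand for baseline retraction speed and autofluorescence, then keep the lowest useful dose that leaves speed unchanged, since these probes can stabilise actin. Record one plane every one to two seconds with low power, a slightly opened pinhole and simultaneous transmitted light.

Retracting pseudopods thicken and can brighten for that reason alone, so normalise to a cytoplasmic dye such as calcein AM. Check the pattern with phalloidin in two or three fixed specimens that haven't seen the probe, particularly if it looks granular.

Borrow the injector if loading fails or you need assembly timing within seconds, where probe binding may lag. Fluorescent Lifeact peptide exchanges quickly, but allow several specimens for practice. Failing both, fix at timed stages of retraction and use phalloidin.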